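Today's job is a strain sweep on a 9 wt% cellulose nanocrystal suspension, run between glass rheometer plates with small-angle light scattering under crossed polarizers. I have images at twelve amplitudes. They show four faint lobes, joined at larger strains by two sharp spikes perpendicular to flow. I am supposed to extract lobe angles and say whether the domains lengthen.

Glass plates and optics can make sharp spikes without any sample, even between crossed polarizers. Their late arrival here settles nothing, since larger strains sweep more glass through the beam and change the suspension's birefringence.

So my first task is at the instrument. With the sweep's beam position, polarizers, exposure and gain, I will image the empty plates, turning the lower one in steps of, say, 30°, then doing likewise with the upper. A lone dark image would clear only one patch.

Should spikes show up, I will clean or find a clear position, then repeat the sweep. For leftovers, I will exclude identical sectors at all twelve amplitudes, taking their widths from the blanks.

Then I can plot intensity against azimuth in one band of q = (4π/λ)sin(θ/2), with λ the wavelength and θ the scattering angle. I will quote angles only where all four lobes are reproducible, opposite ones sit about 180° apart, and modest mask changes leave them steady. Hidden lobes go down as unresolved. Until I have blanks, the spikes' origin is undetermined.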